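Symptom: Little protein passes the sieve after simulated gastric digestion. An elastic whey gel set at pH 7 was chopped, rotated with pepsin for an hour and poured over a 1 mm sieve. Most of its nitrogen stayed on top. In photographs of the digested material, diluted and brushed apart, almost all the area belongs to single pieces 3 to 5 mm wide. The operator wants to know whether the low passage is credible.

Such readings arise whenever solids reach the mesh in units wider than its holes. With sticky gels, notably acidic whey, those units can be clumps of fine pieces. Brushing and dilution then hide the cause of retention, and the digest must be photographed before it is disturbed. Here, however, the separated pieces are themselves at least three times the aperture, so they would stay behind individually.

Action: Accept the result and keep the usual imaging. Report the dispersed size distribution alongside passage, calculated as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.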